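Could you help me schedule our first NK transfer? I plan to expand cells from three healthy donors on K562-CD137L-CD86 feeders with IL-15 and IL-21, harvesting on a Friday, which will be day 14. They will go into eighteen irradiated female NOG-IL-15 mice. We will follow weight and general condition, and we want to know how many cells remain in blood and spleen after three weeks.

The most important day is the Tuesday before harvest. Wash the cells then and put them in medium with no cytokines until Friday. If you supply IL-15 and IL-21 to the end, expect the mice to lose weight over the weekend. They usually recover, but some donors' cells cause a drastic drop. A rest of 2–4 days prevents this without reducing your three-week counts.

Irradiate on Monday of that week at 0.9 Gy, since this strain handles 1.5 Gy poorly, and include a few extra mice for vehicle injections. On Friday, weigh everyone and give each recipient ten million cells intravenously. Give them all at once, because two doses of five million yield fewer cells in blood and spleen.

Arrange weighing on Saturday, Sunday and Monday at a minimum, with your humane endpoints in force, as protection isn't established for every donor. If vehicle and cell recipients drop alike, review irradiation and handling. If only cell recipients drop, try a longer rest or another donor first. If weights hold, continue to your three-week collection.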